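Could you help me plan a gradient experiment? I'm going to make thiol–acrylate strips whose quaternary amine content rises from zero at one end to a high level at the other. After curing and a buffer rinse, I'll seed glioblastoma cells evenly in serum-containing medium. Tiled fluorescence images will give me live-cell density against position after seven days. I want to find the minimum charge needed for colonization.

First find out whether there is a minimum. Gels that have only been rinsed support few cells at low or zero charge, so your strip could show a convincing threshold that depends on its preparation. Dialysis followed by ethanol lifts one-week live counts on neutral gels about tenfold, up to the level of highly charged gels. The reason is unknown. This is established for one glioblastoma line on one PEG diacrylate gel family, so test it on your strips.

Cast duplicate strips from sterile ingredients, each including the uncharged end. Keep one set rinse-only. Give the other several days of water dialysis and then 1 hour in 70% ethanol. Wash both three times in PBS, equilibrate for 1 hour in medium at 37°C, and seed together with plastic controls. Map live cells, dead cells and shape on days 3 and 7.

If a threshold remains, report it as surviving this treatment, which does not rule out residues. If the treated neutral end matches the charged end, report that treated strips need no charge.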